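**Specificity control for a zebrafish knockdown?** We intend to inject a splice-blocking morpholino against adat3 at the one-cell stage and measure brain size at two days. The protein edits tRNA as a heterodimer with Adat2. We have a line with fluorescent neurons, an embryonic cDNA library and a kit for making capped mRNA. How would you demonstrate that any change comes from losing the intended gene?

**Best answer:** Any add-back you design has to rebuild a complex, because your gene encodes only part of one. A component that needs another for stability may accomplish little when introduced alone, probably because the cell has too little spare partner to receive it.

In embryonic mouse cortex, ADAT3 by itself doesn't correct the migration defect caused by its knockdown, whereas ADAT3 with ADAT2 does. Your injected message could face the same shortage, so that rescue is underestimated and a real phenotype gets dismissed as morpholino toxicity. For fish this is only a suspicion, since the embryo might have ample free Adat2.

Build the rescue to include the partner, even though the morpholino doesn't target it, and don't take failure of adat3 mRNA alone as proof of an off-target effect. Clone both coding sequences, which as spliced messages will escape your morpholino. Inject morphants with a neutral mRNA, adat3, adat2 or both, and compare each group with control-morpholino siblings. Give adat2 and the mixture to otherwise untreated embryos too, in case overexpression alters brain size. Titrate adat3 with adat2 present, looking for the lowest fully effective amount.

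If fish share the dependence, only the mixture should approach normal, and knocking down adat2 should produce a similar defect.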